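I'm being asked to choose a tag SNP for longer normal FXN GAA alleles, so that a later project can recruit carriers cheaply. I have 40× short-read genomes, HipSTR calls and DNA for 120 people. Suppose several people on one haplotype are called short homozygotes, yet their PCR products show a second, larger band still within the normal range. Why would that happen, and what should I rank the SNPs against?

That pattern matches a known failure at this Alu-embedded repeat. HipSTR often reports only the short allele, even when the longer one fits in a read. Fewer reads span longer alleles, which is a likely explanation, but I can't treat it as settled.

My ranking would suffer because a good tag would seem to be picking out noncarriers. Swapping to ExpansionHunter won't settle things, as it is affected too.

I need new lengths for all 120, including people whose calls look unremarkable. I'll do long-range PCR, check the bands, and put purified products through nanopore sequencing with one basecalling model. Roughly 3,000 reads across the repeat each should support both alleles. Then I'll run TRGT and read through the alignments, starting with any that contradict a band or haplotype. Since depth can't remove a counting bias, I'll get capillary sizes for a subset, including alleles near my carrier cutoff.

I'll keep the short-read SNP genotypes and rank them against carrier status from the amplicons.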